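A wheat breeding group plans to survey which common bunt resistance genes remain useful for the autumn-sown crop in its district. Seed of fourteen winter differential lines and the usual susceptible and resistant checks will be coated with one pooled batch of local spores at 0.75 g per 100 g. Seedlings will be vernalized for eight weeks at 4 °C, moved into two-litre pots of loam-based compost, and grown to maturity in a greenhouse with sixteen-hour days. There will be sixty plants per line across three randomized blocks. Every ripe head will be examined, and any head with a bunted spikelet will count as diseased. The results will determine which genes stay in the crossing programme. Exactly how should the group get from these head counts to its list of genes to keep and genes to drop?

The conventional reading calls a gene effective when its line has no more than 10% diseased heads. That could mislead in several ways.

Plants might simply escape infection. The spore coating is heavy and cold favours bunt, but germination conditions are unstated, so the susceptible check must show that infection succeeded. Partly bunted heads will not be missed, since every head is examined.

Sampling matters near the cutoff. Heads on one plant are not independent, and with sixty plants the standard error at 10% is roughly √(0.1 × 0.9/60), or four percentage points. A score of 8% therefore cannot be distinguished from 12%.

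Pooling could also hide virulence. Assuming that a race makes up 5% of the spores and infects proportionally, a check level of 80% would mean 0.05 × 80 = 4% disease on a line it defeats. At a 25% share, the figure would be 20%. The shares are unknown, so a low score cannot establish district-wide protection.

Finally, bunt resistance can depend on temperature and plant development. Greenhouse growth under long days could shift a line's reaction in either direction from that of an overwintered crop, and two checks cannot exclude this for every gene.

The group should therefore divide diseased heads by total heads for each line and block, accepting the trial only if the resistant check stays nearly clean and the susceptible check exceeds about 50%. Lines at or below 10% in every block become provisional keeps, those above 20% in every block become provisional drops, and the rest remain undecided. Before any gene is discarded, the lines should be tested in an inoculated, autumn-sown district nursery, with the field result deciding. Most extreme reactions will probably hold, but intermediate ones deserve little confidence.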